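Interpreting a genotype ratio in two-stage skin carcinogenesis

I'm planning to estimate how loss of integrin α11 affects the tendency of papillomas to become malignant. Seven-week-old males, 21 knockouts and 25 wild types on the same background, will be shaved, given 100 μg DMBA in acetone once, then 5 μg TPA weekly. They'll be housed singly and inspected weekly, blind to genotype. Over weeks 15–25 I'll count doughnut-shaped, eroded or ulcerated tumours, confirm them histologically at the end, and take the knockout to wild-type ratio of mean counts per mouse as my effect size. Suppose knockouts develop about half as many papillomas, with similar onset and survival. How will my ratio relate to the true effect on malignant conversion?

I start with what produces a carcinoma count. In this model, carcinomas arise mostly from papillomas, so the number per mouse is approximately the number of papillomas multiplied by the chance that each converts. The planned ratio therefore contains both effects. With half as many papillomas, knockouts would have half as many carcinomas even if conversion were completely unchanged. That twofold distortion is as large as many effects worth finding, and blinding and histology cannot remove it.

I also wonder about time at risk, since later papillomas or earlier deaths would leave less opportunity for conversion. Similar onset and survival make that a minor concern here, although stopping at week 25 means the result describes early conversion and may rest on few events.

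So I expect the ratio to be about half the true conversion ratio, exaggerating any protection from losing α11. An observed 0.5 would mean no change per papilloma, 0.25 would mean conversion was halved, and 1.0 would mean it had doubled. I would map individual papillomas weekly and compare histologically confirmed carcinomas per papilloma ever formed, counting each lesion once. A binomial model allowing for clustering within mice, or a count model with log papilloma number as an offset, would estimate that effect. I would report papilloma multiplicity separately and describe the original ratio as the effect on malignant tumour burden.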